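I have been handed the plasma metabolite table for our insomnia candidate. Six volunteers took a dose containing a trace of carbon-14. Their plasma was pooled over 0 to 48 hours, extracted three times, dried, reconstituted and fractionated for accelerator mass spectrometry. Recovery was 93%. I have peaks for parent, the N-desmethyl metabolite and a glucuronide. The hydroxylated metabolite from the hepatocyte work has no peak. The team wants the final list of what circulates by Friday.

The hydroxylated metabolite is missing while the N-desmethyl compound is present, and that pairing bothers me. If the oxygen sits on the N-methyl group, the metabolite could shed formaldehyde during workup and become the desmethyl compound. Our ring label would stay put, so 93% recovery cannot reassure me. Rerunning the same extract by LC-MS would inherit the error.

I need untouched frozen aliquots spanning those 48 hours. I will do one cold protein precipitation, skip evaporation, and promptly run high-resolution LC-MS beside the fully processed extract. I will search all known candidates, including parent plus 15.995 Da and minus 14.016 Da, confirm retention times and fragments, and compare metabolite-to-parent ratios.

If the metabolite appears only in fresh aliquots, I will list it as circulating but unquantified and mark the desmethyl figure as a possible sum. The precedent is just one drug, so I should test conversion myself by putting blank plasma spiked with hepatocyte incubate through both procedures. Until the fresh plasma is run, my entry reads "not detected in processed extracts."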